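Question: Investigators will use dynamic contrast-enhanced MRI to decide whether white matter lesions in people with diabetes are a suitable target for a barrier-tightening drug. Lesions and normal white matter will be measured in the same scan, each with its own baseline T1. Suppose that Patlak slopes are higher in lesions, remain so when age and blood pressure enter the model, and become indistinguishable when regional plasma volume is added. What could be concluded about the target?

Model answer: The longer native T1 of lesions might seem to threaten the concentration estimates, but measuring baseline T1 in each region covers that. The weaker link is a covariate that only approximates the thing needing control. Flow through walls scales with their area, and the contents of a network indicate its area only if its branches keep the same width. If widening accompanies damage, controlling for contents can remove the evidence of damage too.

Here the slope approximates permeability times vessel surface, and plasma volume (vp) is the imperfect proxy. Lesions can have fewer, wider vessels, so high vp can coexist with reduced surface and increased permeability. Concluding that the lesions simply have more vessels, with intact barriers, could mean abandoning a valid target. Results differ between laboratories, including the direction of the vp change, so this must be checked in these patients.

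The supposed result would show greater leakage per volume of lesion, while leaving permeability undecided. The investigators should report vp in both regions and plot slope against it, checking that the ranges overlap and the trends are linear and similar. They should present adjusted and unadjusted contrasts from a repeated-measures model, with confidence intervals and the vp effect. Before rejecting the target, they should estimate surface separately, for example by vessel architecture imaging, and divide the slopes by it.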